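Mouse stem-cell models of the blood-brain barrier need about a week to seal on their porous inserts. Many human versions need two days, and nobody knows why they differ. On the human calendar, I would discard good mouse cultures as leaky.

Stimulated horse neutrophils also run late, again without explanation. Their light output is still climbing when a recording designed for other mammals ends. In both cases, someone else's stopping time makes an unfinished response look poor.

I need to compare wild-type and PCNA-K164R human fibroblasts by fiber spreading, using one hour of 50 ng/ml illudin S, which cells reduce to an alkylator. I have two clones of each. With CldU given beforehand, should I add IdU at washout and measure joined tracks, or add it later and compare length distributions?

The first option reads a multistep process at its outset, when slow change resembles none. My IdU pulse would be the two-day barrier test or the truncated recording, and I would wrongly call the mutant nearly normal.

I'll take the second. The effect of illudin S grows for hours after washout, probably because lesions form gradually, and catching it outweighs having contiguous tracks. I'll give 30 minutes of CldU, treat, wash, wait three hours without drug or label, and give 30 minutes of IdU. I'll use the ratio of median lengths, checking that vehicle controls with the same gap stay near one.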